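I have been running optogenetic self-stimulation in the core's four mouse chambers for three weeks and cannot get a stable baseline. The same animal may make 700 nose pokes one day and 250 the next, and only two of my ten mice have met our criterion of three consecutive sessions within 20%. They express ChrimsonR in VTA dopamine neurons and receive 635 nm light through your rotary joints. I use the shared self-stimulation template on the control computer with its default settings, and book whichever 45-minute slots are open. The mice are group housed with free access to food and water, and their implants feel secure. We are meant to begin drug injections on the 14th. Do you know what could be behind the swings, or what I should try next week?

My best bet is that light delivery differs between chambers, with changing session times adding noise. Plot your existing counts by chamber and time of day to see which matters, then try these next week:

- Measure power through a spare implant while turning each rotary joint. Match the chambers, and swap any joint or cord varying by more than about 10%.
- Clean ferrules daily and replace loose sleeves.
- Give each mouse a fixed chamber and daily slot.
- Save your own template copy and check its pulse settings and timeout, since shared defaults can change.

If five consistent sessions don't settle things, try longer trains, because near-threshold rewards magnify small power changes. Start saline habituation now, and postpone drugs for mice still unstable on the 14th.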